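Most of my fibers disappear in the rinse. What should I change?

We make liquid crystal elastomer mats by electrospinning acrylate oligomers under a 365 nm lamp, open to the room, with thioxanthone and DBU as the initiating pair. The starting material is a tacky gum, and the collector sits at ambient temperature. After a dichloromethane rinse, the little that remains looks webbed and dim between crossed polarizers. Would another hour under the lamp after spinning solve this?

Best answer: Later exposure may reduce what dissolves, but it will lock in fibers that have already merged and relaxed. Your gum needs to gel quickly as it is collected.

Use an infrared lamp to bring the collector surface to roughly 50 °C, provided that is below your uncured oligomer's measured clearing point. Keep the surrounding air near 26 °C. Although warmth softens the material, it seems to help curing more, probably by speeding propagation, mobilizing reactive ends and easing oxygen inhibition.

Support that with about 0.4 W/cm² of UV, 8–16% thioxanthone and 12–20% DBU by oligomer mass. If you need better spinnability, branch short precursors, because lengthening them leaves fewer acrylates per gram.

Support for heating is thin, and neither the size of the gain nor the best temperature is known. Spin one solution with the heater on and off, and rinse both mats before judging them. Look for separate fibers by electron microscopy and for birefringence by polarized microscopy, because success at one does not guarantee the other.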